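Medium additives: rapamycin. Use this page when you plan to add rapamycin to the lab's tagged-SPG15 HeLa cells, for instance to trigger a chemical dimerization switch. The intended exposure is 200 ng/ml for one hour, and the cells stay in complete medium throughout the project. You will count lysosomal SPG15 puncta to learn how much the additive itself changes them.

Trouble arises when rapamycin represents starvation, since in cultured human cells starvation recruits SPG15 to lysosomes and rapamycin removes it. Here the drug's own effect is the question, so the ordinary vehicle comparison is right.

1. Treat matched coverslips with rapamycin or vehicle for one hour, so that only the drug differs.
2. Fix, stain and image them identically, so that counts are comparable.
3. Count puncta at one threshold, because a shifting threshold changes the count.
4. Report the difference, which should be a decrease, as rapamycin's effect.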